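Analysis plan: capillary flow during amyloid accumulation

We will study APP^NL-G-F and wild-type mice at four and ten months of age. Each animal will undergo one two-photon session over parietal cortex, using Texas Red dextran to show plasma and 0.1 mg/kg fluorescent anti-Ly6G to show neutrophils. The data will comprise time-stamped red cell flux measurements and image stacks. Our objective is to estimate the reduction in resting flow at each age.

The primary outcome, 1 − (model mean flux / wild-type mean flux), will use only recordings made before antibody injection, averaged per mouse. Even non-depleting anti-Ly6G can improve flow in amyloid mice without changing it in wild-types, probably through reduced neutrophil adhesion. Post-labelling comparisons could therefore understate the deficit despite uniform dosing, and will be reported separately.

Because evidence is limited and conflicts between laboratories, we will check for this effect by remeasuring the same vessels after antibody or vehicle in both genotypes and testing the genotype-by-treatment interaction at each age.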